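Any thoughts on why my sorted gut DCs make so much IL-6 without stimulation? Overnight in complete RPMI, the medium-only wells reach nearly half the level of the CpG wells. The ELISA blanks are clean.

Most likely the isolation has activated them, since digestion exposes DCs to gut microbial products and endotoxin in collagenase, and sorting adds stress. Some background is normal. Wash the tissue thoroughly, digest briefly with a low-endotoxin enzyme, and keep the cells cold afterwards.

Next, consider contaminating macrophages or stromal cells, both good IL-6 producers. Sort CD45+ CD64-negative singlets and check purity. In mouse colon, the CD103−CD11b+ gate can still contain IL-6-expressing macrophages that lack CD64, so add CD14 and CD26 and exclude CD14+CD26− cells, keeping the CD14+CD26+ DCs. Endotoxin in the medium or serum is also possible, and clean ELISA blanks don't exclude it.

To separate these, process spleen DCs with and without your gut digestion, then culture each in current and fresh medium with different serum. High IL-6 only after digestion implicates the prep, and only in current medium, the medium. If spleen stays quiet, it's gut-specific, so try resting the cells for two hours and washing before adding CpG.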